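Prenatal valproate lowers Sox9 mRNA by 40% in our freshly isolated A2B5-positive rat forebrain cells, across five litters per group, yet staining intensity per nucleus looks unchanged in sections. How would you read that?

My best bet is that valproate has changed which cells are in your A2B5 fraction, with Sox9 per expressing cell staying much the same. The qPCR averages over everything isolated, whereas intensity is usually scored only in nuclei that are already positive. A fall from 30% to 18% Sox9-positive cells would give exactly your result.

I'd consider these explanations, in order:

1. The mixture has shifted. In embryonic rat forebrain, A2B5 captures postmitotic neurons as well as glial progenitors at different stages, so altered maturation or recovery could dilute Sox9. Neurons can make up most of a fresh dorsal isolate even after PSA-NCAM depletion, though the share needs checking for your age and region. Run Tubb3, Pdgfra, Sox10, Aldh1l1 and Dcx on your existing cDNA, and count Sox9-positive nuclei per area in your existing images.

2. The staining is missing a real decrease. Sections include ventricular zone cells and astrocytes that may not be in your isolate, and immunofluorescence can easily obscure a 40% change. Compare matched regions with a progenitor co-marker, using unsaturated images and nuclei outlined by DAPI so dim cells aren't excluded.

3. The reference gene has moved. Valproate affects transcription broadly, so inspect the raw Cq values at equal input and normalise to two or three stable references.

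4. The mRNA is lower per cell, but protein is maintained through translation or slower turnover. This is plausible, but I'd only claim it after excluding the others.

The most useful next experiment is to split each fresh isolate between RNA and a cytospin stained for Sox9 and βIII-tubulin, keeping litter as the statistical unit and balancing sexes. Fewer Sox9-positive cells at the same brightness, especially with more neurons, points to composition, while uniformly dimmer nuclei suggest downregulation that the sections missed. If neither changes and the references hold, combine Sox9 RNAscope with immunostaining to compare transcript and protein in the same cells, without dissociation.

For now, I'd report lower Sox9 mRNA in the A2B5-positive fraction with no detectable change in nuclear staining, and hold off on saying that valproate represses Sox9.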